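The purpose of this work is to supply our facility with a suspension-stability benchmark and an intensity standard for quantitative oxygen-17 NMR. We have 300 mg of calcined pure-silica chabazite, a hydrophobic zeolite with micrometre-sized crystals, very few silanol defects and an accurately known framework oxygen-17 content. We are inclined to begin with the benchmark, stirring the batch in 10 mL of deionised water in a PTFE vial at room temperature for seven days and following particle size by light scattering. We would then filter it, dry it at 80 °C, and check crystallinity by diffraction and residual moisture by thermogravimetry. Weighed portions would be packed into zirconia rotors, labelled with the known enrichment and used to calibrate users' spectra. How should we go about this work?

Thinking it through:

The same powder has to serve two purposes, so would a week in water change anything that the second depends on? Dissolution comes to mind first. Even at the solubility of amorphous silica, roughly 0.1 mg/mL, 10 mL would remove about 1 mg from 300 mg. Since portions are weighed afterwards, that is harmless. Retained water could inflate those weights, but a hydrophobic solid holds little, and thermogravimetry allows a correction.

Would the oxygen-17 content stay the same? Silicon-oxygen bonds can open by hydrolysis and close again, leaving an oxygen from water in the framework. Zeolites can exchange oxygen this way in liquid water at room temperature while remaining crystalline. How large is the reservoir? The 300 mg of silica is 5 mmol, containing 10 mmol of oxygen, whereas the water contains about 555 mmol at a natural oxygen-17 abundance of 0.04 percent. With a 55-fold excess, almost any label that leaves is replaced by ordinary oxygen. If only a twentieth of the sites exchanged, an enriched standard would lose about five percent of its signal, and users' contents would be overestimated by about as much.

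Do hydrophobicity and the scarcity of silanols rule this out? They should slow exchange, perhaps greatly, but hydrophobic pores still admit some water, and seven days is a long exposure. I cannot confidently put the rate below what a quantitative standard tolerates.

Would the planned checks reveal a loss? Diffraction sees essentially the same lattice whichever isotope is present, and thermogravimetry reports only mass lost on heating. Both could look perfect while the stated enrichment was wrong.

I would split the batch before any of it gets wet. Pack and seal the rotors from untouched, dry powder, and run the benchmark on the remainder, scaling down the water to keep the concentration. Do not reuse that portion as a standard at the original enrichment. The extent of exchange is uncertain, but I consider the risk too real to stake all 300 mg on.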